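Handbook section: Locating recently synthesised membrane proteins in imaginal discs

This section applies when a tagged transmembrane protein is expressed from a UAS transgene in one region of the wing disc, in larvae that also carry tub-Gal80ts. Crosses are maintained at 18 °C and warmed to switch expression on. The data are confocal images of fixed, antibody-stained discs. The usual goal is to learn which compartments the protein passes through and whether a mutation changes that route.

The telling feature is that Gal80ts lets you choose the age of the protein, and the useful window opens earlier than overnight protocols suggest. About two hours of warming can produce separate labelled cells with their protein still in the endoplasmic reticulum (ER). Waiting six to eight hours risks losing both advantages.

1. Transfer larvae from 18 °C to 29 °C for two hours. A brief pulse keeps the labelled molecules close in age and the labelled cells apart, making clones unnecessary.
2. Fix one set immediately and return the others to 18 °C. Cooling restores repression, and the times below assume this temperature.
3. Survey the driver's domain at high magnification, with stacks covering the entire cell height. Early puncta lie beside the nucleus, so surface views can falsely suggest failure. Use non-expressing tissue to define background.
4. Adjust the pulse downward if positive cells adjoin, or upward if none are found. Onset may vary with driver, protein and Gal80ts dose.
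5. Identify each location with a marker, because ER puncta resemble endosomes. For Notch, expect ER at 0 h (Calnexin), Golgi apical to the nucleus at 1 h (Golgin84), the entire apical membrane at 2 h (compare endogenously tagged Notch), and also endosomes and nucleus at 4 h (Rab5, Rab7, DNA stain).
6. Confirm that order, and compare mutant with wild type at the same insertion site so that position effects do not confuse the result. An intracellular tag in the nucleus suggests cleavage, although target genes may remain undetectable.
7. For membrane clearance, use about 14 hours of induction and 28 hours of chase. The subapical honeycomb needs that longer build-up.

This guidance is qualitative and derives from Notch with hh-GAL4 alone, so pilot each new combination. It does not predict what proportion of cells will respond, and a normal-looking series does not exclude modest kinetic differences.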